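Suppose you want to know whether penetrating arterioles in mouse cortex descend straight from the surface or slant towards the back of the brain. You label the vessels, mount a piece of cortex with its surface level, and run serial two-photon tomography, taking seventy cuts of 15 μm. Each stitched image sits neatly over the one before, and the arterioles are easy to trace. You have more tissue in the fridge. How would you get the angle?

Most of you would divide sideways travel by depth and take the arctangent. But imagine that each image slips 2 μm in the same direction. You would never notice, yet after seventy cuts you have 140 μm, and a perfectly vertical arteriole slants by almost eight degrees.

Could you consult the stage log? It only knows where the stage went. Could you align on the vessels? Then you would erase the very slant you came to measure. Your first stack cannot settle the question.

Here is the idea to remember. Slice a ball horizontally anywhere, and the centre of the circle lies on the same vertical line. If that centre seems to move, your image has moved.

So surround your next specimen with fluorescent agarose beads, roughly 90 μm across, so that each lasts several cuts. Aim for a few hundred in a plane, visible in every kind of imaging you plan.

Segment them in the stitched images, say with a U-Net and watershed. Fit a radially symmetric profile to get a radius, a centre and its uncertainty, σ. Throw out poor fits and unbelievable sizes. Pair each bead with its nearest neighbour in the next plane, keeping those that appear in at least two physical sections.

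Now give every plane an unknown offset, d. For bead b in planes i and j, the unexplained movement is r = (x_bi − x_bj) − (d_i − d_j). Pin one plane at zero and minimise Σr²/(σ_bi² + σ_bj²) over the whole stack together. Do it again for y. Subtract the offsets, and your y–z angle is arctan[(Δy − Δd_y)/Δz].

If you saved the slices, identify them by their bead patterns, align them roughly, and fit affine transforms to the corrected volume using at least twenty beads each.

Finally, check that beads left out of the fit don't lean, and plot the offsets with error bars against depth. Do they follow the blade? Drift can reach a few hundred microns, but that figure comes from one machine and the blade's role is unproven, so measure yours.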